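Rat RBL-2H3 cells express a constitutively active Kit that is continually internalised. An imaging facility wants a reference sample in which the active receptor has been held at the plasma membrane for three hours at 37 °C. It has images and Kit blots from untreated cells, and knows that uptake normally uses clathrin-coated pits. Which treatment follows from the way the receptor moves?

Mature Kit is turning over, so its abundance reflects a balance:

Change = supply − clathrin-route degradation − raft-route degradation.

Blocking clathrin removes one loss but apparently diverts Kit into the more destructive, filipin-sensitive raft route, depleting it within three hours. Retention therefore requires suppressing both terms, using 50 µM Pitstop 2 plus 1 µg/mL filipin throughout.

Success predicts surface staining and a preserved ratio of mature Kit (160 kDa) to loading control. Rescue evidence comes from one mouse line and other findings are mixed, so test both predictions against vehicle and each drug alone.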